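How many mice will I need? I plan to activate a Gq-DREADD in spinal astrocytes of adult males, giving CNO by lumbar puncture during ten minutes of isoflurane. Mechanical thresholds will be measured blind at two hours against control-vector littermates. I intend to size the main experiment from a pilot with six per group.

**Best answer:** Your pilot starts the treatment with normal input suppressed. Responses that depend on such input come out too small, however many replicates you add. Similarly, substance P blockers look inactive on colon nerves during brief inflation, probably because little peptide is released.

Your mice will scarcely move as the drug arrives, so you could calculate an enormous sample for an effect you have removed.

In rats, initial touch and movement seem to make activation strengthen nociceptive synapses, which otherwise weaken, and anesthetized dosing can abolish hypersensitivity after waking. Mice and spinal delivery need checking.

Pilot awake dosing alongside your method, through catheters implanted days earlier, with control vectors in both conditions. Let awake mice move immediately and record fifteen minutes of activity. If hypersensitivity is clearer there, adopt that method and calculate numbers from its variability.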